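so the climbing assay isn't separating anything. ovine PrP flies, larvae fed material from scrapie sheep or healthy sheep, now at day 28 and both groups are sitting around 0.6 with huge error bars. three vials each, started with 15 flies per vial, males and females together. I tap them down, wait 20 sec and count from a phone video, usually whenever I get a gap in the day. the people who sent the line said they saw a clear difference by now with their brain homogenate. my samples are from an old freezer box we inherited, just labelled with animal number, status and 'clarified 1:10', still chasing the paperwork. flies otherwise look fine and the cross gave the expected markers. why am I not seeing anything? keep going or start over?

Keep these going, but set up a fresh cross now. My first suspicion is the samples, because "clarified 1:10" doesn't tell you they're brain. They could be another tissue or a fluid with far less infectivity, and even with brain, a hard clarifying spin can remove much of it. The other lab's day 28 timing may simply not apply, and a weaker dose could show up later or not at all.

Your assay is also noisy enough to hide a real effect. Males and females climb differently, activity changes through the day, and three vials is very few. Twenty seconds may also let impaired flies catch up. Rescore your existing videos blind at about 5 and 10 seconds, which costs you no flies. From now on, test at the same hour, allow 15 to 30 minutes to settle, and average three trials per vial, with no CO2 in the preceding day. Continue twice weekly to day 45 or 50, record deaths, and freeze heads for RT-QuIC or PMCA. If the tubes hold plasma or another blood fraction, rely on climbing and survival, since heads can stay RT-QuIC negative even in affected flies.

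The quickest way to settle it is to ask the senders for their positive and negative brain homogenates and exact protocol, then run those beside your samples. Use one sex, six to eight coded vials of 15 per group, and their temperature and larval density. If their brain works and yours doesn't, the problem is your material. If neither works, check the feeding and scoring, and blot heads for PrP, since correct markers don't prove expression.

While the cross develops, chase the tissue, spin conditions, scrapie type and sheep PrP genotype using the animal numbers, and test an aliquot directly by RT-QuIC or proteinase K western. A strong signal would shift suspicion to the fly assay, whereas a negative western wouldn't exclude a low dose. If you can't establish what's in the tubes, switch to documented material and treat this round as a pilot, since it can't tell you those samples are noninfectious.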